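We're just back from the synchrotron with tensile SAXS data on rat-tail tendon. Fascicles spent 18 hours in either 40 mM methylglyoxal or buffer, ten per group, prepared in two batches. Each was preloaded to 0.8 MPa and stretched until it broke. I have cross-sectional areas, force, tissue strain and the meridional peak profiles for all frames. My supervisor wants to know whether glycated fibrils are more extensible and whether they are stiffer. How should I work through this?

A hasty plot of percentage strain could make your glycated fibrils look up to twice as extensible even if they yield at the same period as controls. Methylglyoxal at such doses can shorten the preloaded period, D₀, by 1–2 nm, and native fibrils gain only about 2–2.5 nm before yield. Plotting D − D₀ keeps that offset, while borrowing the control D₀ gives negative strains to fibrils under tension.

The first two steps matter most.

1. Before normalising anything, compare D₀ at 0.8 MPa between groups. Set the difference against your controls' extension to yield. If it is negligible, ordinary strain will do.

2. If it is appreciable, plot stress against absolute D for all twenty fascicles and make this your main figure.

3. Locate tissue yield with a 0.2% strain offset and compare D there. Inspect the profiles, because peaks broaden after yield and glycated ones may split into loaded and relaxing populations. Use two Gaussians for any split peak.

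4. Taking Δ as treated minus control, calculate Δextension = ΔD_yield − ΔD₀. Give all three terms confidence intervals, with percentage strain as a secondary result. Say that glycated fibrils reach a longer period only if ΔD_yield supports it.

5. Divide tissue stress by the fibril area fraction, about 0.74 here, assuming the matrix carries negligible load. Smooth this fibril stress against D and take the maximum slope as stiffness in MPa/nm. Multiplying by D₀ gives a modulus, which carries a small baseline effect.

6. Put batch in every group comparison as a factor, since stresses can vary by about a third between preparations.

As a check, convert your yield strains back with D = D₀(1 + strain). If the groups converge, the extra strain mostly recovers the initial shortening. Strain still validly describes extension from the mounted state, and matching periods do not prove matching molecular strain. The shift I quoted rests on limited high-dose data, so rely on your own measurement.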